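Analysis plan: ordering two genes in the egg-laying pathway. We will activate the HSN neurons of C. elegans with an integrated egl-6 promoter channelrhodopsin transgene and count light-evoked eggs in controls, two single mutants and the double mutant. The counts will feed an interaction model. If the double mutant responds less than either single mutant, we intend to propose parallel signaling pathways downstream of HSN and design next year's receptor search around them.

The usual design makes every group homozygous for the transgene, which cancels side effects only if they are equal across backgrounds. With the integrant wzIs30, some homozygotes develop abnormal HSNs while heterozygotes look normal, judging from uncounted bench observations. Other insertions are untested. If the double mutant were more susceptible, faulty development could mimic parallel signaling. For each genotype, we will therefore cross transgenic males to nontransgenic hermaphrodites, both homozygous for lite-1 and that genotype's mutations. Only counts from fresh, marker-positive cross progeny will enter the interaction model.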